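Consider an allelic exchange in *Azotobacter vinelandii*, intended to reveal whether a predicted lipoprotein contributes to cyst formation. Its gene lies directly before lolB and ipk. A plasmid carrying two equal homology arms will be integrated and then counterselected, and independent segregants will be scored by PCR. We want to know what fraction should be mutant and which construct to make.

Build a permanent, co-oriented resistance cassette replacement, with its own promoter and no terminator, alongside any in-frame deletion.

To see why, note that equal arms resolve to mutant and wild type about equally. If mutants have relative survival w, their expected share without antibiotic is w/(1 + w). Preserving the frame does not ensure w = 1, because deleted DNA may promote or stabilize transcripts of the essential lolB and ipk. Losing that support drives w toward zero, even for a dispensable target. The cassette's promoter may restore survival. That mechanism is unproven, so measure both transcripts.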